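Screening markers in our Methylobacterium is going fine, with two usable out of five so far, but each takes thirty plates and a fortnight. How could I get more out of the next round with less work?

Switch to spotting dilutions and test all the candidates in parallel, which should bring you down to about eight plates per marker.

1. Screen the drugs against the wild type before cloning anything. One 96-well plate holds twofold series of four drugs in duplicate, with controls. Drop any that barely inhibit growth, and use agar in 24-well plates if your strain clumps.
2. Put the remaining markers into the backbone and promoter of your best performer, so expression is less likely to fail.
3. Pour three concentrations, at about one, two and four times the inhibitory level, plus a drug-free plate, all in duplicate.
4. Spot 5 µl of tenfold dilutions with a multichannel pipette, fitting three transformants and the empty-vector control on each square plate. Add your two working marker strains to check cross-resistance at the same time.
5. Photograph on days three and five. Keep markers that plate nearly as well with drug as without, and recheck on day seven for late background.

Spots contain too few cells to reveal rare resistant mutants, so give each winner one final plate spread with about 100 million wild-type cells. If you haven't tried kanamycin and tetracycline, start there, as both are well established in Methylobacterium. Three or four good markers cover most projects.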